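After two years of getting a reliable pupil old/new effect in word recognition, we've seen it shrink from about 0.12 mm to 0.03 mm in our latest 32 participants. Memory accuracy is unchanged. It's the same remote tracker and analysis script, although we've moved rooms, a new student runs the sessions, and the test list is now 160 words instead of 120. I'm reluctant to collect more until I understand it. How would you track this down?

My first bet is the room's lighting, with fatigue from the longer list next. Your existing data can help separate the causes:

- Compare raw baseline diameters between cohorts. A shift from the first trials suggests lighting, which can restrict dilation at either extreme. Match the old illumination and screen brightness.
- Reanalyse only the first 120 words. If the effect returns, shorten the list or add breaks.
- Compare missing and interpolated samples per eye. If they've increased, check positioning and sunlight. Watch a session too, since changed instructions can alter response timing.
- Overlay the average waveforms. A shifted or smeared response suggests marker timing changed in the move.

Check the confidence interval on the cohort difference as well, since some shrinkage may be chance. If nothing stands out, compare old and new setups within participants, using counterbalanced lists.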